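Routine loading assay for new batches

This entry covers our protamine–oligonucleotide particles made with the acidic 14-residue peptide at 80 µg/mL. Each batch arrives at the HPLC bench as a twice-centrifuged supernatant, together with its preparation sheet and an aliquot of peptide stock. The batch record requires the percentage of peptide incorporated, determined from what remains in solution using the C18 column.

Calibrating with peptide alone can underestimate loading, because without protamine some peptide may carry into the next injection. Stronger gradients may not help.

1. Work with particle-free supernatants, since added protamine could alter binding.
2. Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of all standards and samples, so that they behave alike.
3. Reject cloudy mixtures or overlapping peaks, which distort areas.
4. Follow the highest standard with protamine alone, because this dose is only narrowly supported. Increase it if peptide appears.
5. Report 100 × (1 − free/applied), using pre-spike concentrations to cancel dilution.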